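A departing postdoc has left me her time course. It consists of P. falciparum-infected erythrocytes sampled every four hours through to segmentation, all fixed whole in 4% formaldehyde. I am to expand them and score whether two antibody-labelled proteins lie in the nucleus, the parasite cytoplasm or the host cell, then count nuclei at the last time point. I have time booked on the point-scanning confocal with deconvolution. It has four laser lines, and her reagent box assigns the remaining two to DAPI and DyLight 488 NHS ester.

Scoring three compartments means seeing three borders, and I have no laser left for a membrane probe. That makes the ester's buffer the key decision. On chemical grounds I'd pick PBS alone, since albumin offers competing amines. But that would give me a map of protein density. Diluted in PBS with 3% BSA, the dye instead draws the erythrocyte surface, the parasite's outline and the nuclear envelope. I can't count on leftover blocking solution for this.

Anchoring, embedding, denaturation and expansion stay standard. The gels then go back into PBS, get half an hour in 3% BSA, and receive primaries followed by washes. Next comes a single cocktail of secondaries, DAPI and 10 µg/mL ester, all in 3% BSA/PBS. It stays on for 2.5 hours under foil, on a slow shaker at room temperature. I finish with three PBS-Tween washes of ten minutes apiece, swell the gels in water again, and record high-resolution stacks with a 0.2–0.3 µm z-step.

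For the final sample, I take the ester image away from the DAPI image so that crowded nuclei come apart. An automatic threshold gives me surfaces, which I check for doublets and fragments. Any volumes describe the DNA stain, and I'll label them as expanded.

How far can I trust this? There isn't much evidence behind it, and I would have to validate subtraction in stages before segmentation. Compartments I'll score visually. My first job is therefore to cut up one late gel and test each buffer, asking whether all three borders stand out in individual planes and whether subtraction eats into the nuclei. A brighter image isn't necessarily the better one. If anyone also wants rhoptries, they get a separate piece stained in PBS, and I'll log the buffer beside each stack.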